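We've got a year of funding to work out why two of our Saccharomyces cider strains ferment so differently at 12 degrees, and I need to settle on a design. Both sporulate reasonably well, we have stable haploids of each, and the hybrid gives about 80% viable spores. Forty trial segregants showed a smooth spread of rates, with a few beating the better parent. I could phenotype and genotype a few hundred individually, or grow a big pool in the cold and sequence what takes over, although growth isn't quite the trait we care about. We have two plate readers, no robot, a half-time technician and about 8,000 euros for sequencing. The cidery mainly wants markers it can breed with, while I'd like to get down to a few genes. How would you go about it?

I'd phenotype and genotype about 300 segregants individually. A cold pool would mostly select for growth, whereas individuals give you fermentation rate itself, along with the effect sizes the cidery needs. Your smooth spread suggests several loci, and if the best segregants hold up on retesting, the slower parent probably has useful alleles too.

Spend the first two months on the assay. Ferment 10 to 20 ml of one frozen juice batch in vented vials at 12 degrees, with fixed nitrogen and about a million cells per ml, and weigh daily to follow CO2 loss. Run your forty in triplicate to check repeatability, and measure their cold growth in the plate readers. If growth predicts fermentation closely, pooled selection becomes a good, cheaper alternative.

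Over the next four months, run the full panel in duplicate, in randomised batches of about 150 vials with both parents and evaporation blanks. A barcode scanner and a balance that writes to a spreadsheet will save your technician hours. Sequence segregants at 2 to 3x and parents at 50x or more. At 15 to 20 euros per segregant, you'd have money left for validation, but get a quote early. If it's too high, sequence pools of the fastest and slowest 20%.

Map in R/qtl with batch as a covariate and permutation thresholds. Expect to find loci explaining roughly 5 to 10% of the variance or more, with the strongest narrowed to a few tens of kilobases. Spend the remaining months on the best two or three, testing candidate genes by reciprocal hemizygosity and then allele swaps.

Meanwhile, give the cidery PCR markers flanking each peak, since breeding needn't wait for genes. Check that they predict performance in diploids at a few litres, and that the fast strains still make good cider without excess hydrogen sulphide.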